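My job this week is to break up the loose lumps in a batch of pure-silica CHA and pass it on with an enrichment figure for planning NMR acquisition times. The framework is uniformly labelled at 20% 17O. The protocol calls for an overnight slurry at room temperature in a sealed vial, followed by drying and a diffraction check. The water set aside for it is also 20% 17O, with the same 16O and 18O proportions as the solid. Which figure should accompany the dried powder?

Wetting a labelled zeolite would normally stop me from reusing its old figure. Pure-silica CHA trades framework oxygen with liquid water at room temperature, and ordinary water draws label out while the diffraction pattern can look much the same. With deionised water from the lab supply, I would need to test a small portion against a dry control and remeasure the batch afterwards.

But this water has the same oxygen isotope composition as the framework. Exchange will still occur, with the incoming oxygen as rich in 17O as the outgoing oxygen. Because the solid is uniformly labelled, there are also no richer or poorer regions to even out. There will be no meaningful net change, and a test for label loss would add nothing.

I'll slurry the powder in the water provided, dry it, and run diffraction for its usual purpose of checking crystallinity. Drying also removes the enriched liquid that would otherwise swamp the next person's spectrum. The batch goes out marked 20% 17O.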